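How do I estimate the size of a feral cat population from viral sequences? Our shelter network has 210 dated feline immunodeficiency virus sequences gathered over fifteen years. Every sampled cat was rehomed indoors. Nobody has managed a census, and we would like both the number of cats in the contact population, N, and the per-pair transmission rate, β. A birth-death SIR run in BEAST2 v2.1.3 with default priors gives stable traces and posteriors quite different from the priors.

Those diagnostics cannot establish accuracy. This configuration can exaggerate N by a factor of about five and understate β by about ten. The two trade off because early growth depends on their product, though nobody has established why the errors run in this direction.

Add approximate Bayesian computation (ABC) with a tree-shape kernel, which tends to get much closer on both. Retain BEAST2 for removal and sampling rates, where ABC does worse.

1. Infer a bifurcating maximum-likelihood tree, then root and time-scale it with your dates.
2. At each parameter proposal, simulate about ten SIR trees and randomly prune each to 210 tips.
3. Ladderize all trees, including yours, and divide each tree's branch lengths by their mean.
4. Obtain K(A,B) by summing Δ = λ·exp(−d²/σ)·(1 + Δleft)(1 + Δright) over all pairs of internal nodes, one from each tree. Here d² sums squared differences between corresponding child branch lengths, and Δleft and Δright score the corresponding children. Tips and mismatched child configurations score zero. Begin with λ = 0.35 and σ = 2.
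5. Average K(A,B)/√[K(A,A)K(B,B)] over the simulations to get k. Averaging stops one lucky tree from stalling the chain.
6. Accept with probability min(1, exp[2(k_new − k_old)/τ]). Multiply the exponential by the prior and proposal ratios unless priors are uniform and proposals symmetric.
7. Continue for about 10,000 steps, setting τ = 0.01 + 0.01·exp(−0.0025t) at step t. Reduce τ if scores barely vary.
8. Plot N against β for both methods. Comparable products, with BEAST2 at higher N and lower β, fit the bias.

The evidence is mostly from idealized simulations, and labs disagree. Run both pipelines on simulated alignments like your cats' data, and avoid fixed correction factors. Also consider whether territorial cats mix evenly, sampling stayed constant, and branching times approximate transmission times.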